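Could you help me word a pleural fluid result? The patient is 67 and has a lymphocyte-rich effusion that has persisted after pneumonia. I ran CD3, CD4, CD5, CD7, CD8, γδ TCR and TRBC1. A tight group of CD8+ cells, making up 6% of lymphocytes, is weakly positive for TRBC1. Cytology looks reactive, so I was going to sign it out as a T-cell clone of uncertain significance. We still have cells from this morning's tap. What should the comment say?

Restain the remaining cells with TRBC1 and TRBC2 in one tube before you use the word "clone". TRBC1 on its own often gives a false weak cluster, including in reactive samples, and your proposed label requires demonstrated restriction.

Remove γδ cells and define the suspect CD8+ population by markers such as CD3, CD5 and CD7. A gate around the weak TRBC1 signal would only return the uniformity you selected. Acquire 200 or more events in the gate, and confirm that the other T cells split cleanly on the TRBC1 versus TRBC2 plot.

Then divide the TRBC2-positive count by the TRBC1-positive count. Subject to your local controls, values under 0.18 or over 5.7 show restriction. Your label may then fit, if the phenotype and clinical picture agree. A value between those limits gives no evidence of restriction.

Meanwhile, write: "TRBC1-dim cells represent 6% of lymphocytes. This may be a staining artefact and is indeterminate for clonality. Dual TRBC1/TRBC2 staining is recommended." Avoid calling them polyclonal, since a small clone remains possible.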